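Whatever can move and endure tells you about its past as well as its present address. Take H19 RNA in fetal muscle. It forms a neat nuclear spot that seems to pinpoint its gene, yet often sits far from either copy, perhaps having drifted after transcription.

Or take a fluorescent antibody fragment that binds surface receptors in a worm. The cell swallows both together, and much of the glow probably marks receptors that have left the surface. Either way, we'd assign the signal to the wrong place.

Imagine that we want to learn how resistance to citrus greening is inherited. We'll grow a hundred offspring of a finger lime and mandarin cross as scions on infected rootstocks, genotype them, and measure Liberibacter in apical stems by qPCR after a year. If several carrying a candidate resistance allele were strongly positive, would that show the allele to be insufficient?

We'd be attributing a lasting marker to the individual in which we found it, although another individual is joined on and could have supplied it. Like the RNA, the bacterial DNA probably originates elsewhere, in the rootstock. Like the antibody, it can describe a former state, since dead cells still register. Resistant offspring would be misclassified, and a useful allele dismissed.

So the conclusion wouldn't follow. On infected rootstocks, tip stems occasionally equal susceptible controls while leaves remain negative and budwood transmits nothing. Leave those offspring unscored. With susceptible controls alongside, test their leaves repeatedly, and test healthy sweet oranges 12 and 24 months after grafting on their budwood. Then cut to 5 cm above the union and sample regrowth at 30 days. Enter "susceptible" only for reproducible leaf infection or transmission on a par with the controls.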